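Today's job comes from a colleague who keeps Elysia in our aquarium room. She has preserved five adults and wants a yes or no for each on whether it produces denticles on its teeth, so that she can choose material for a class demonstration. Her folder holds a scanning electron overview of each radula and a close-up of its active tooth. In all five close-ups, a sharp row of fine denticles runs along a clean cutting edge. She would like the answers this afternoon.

One tooth per animal makes me pause, because smooth and denticulate teeth can share an Elysia radula. Had any active tooth looked smooth, I could not have answered no, since an older tooth down the descending limb might still bear denticles. I would then have needed electron micrographs along both limbs, scored tooth by tooth. The same would apply if she wanted to know how uniform the teeth were, or to separate species by them.

But she asks only whether each animal produces denticles, and every close-up already shows them. One clearly denticulate tooth settles that. No number of smooth teeth elsewhere could turn a yes into a no, so the images in hand are enough.

I will match each image to its specimen number, confirm the tooth's position on the overview, and write "yes, denticles present on the active tooth by scanning electron microscopy" for all five. I will add the file names and send her the list today. She can use any of them for the class.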